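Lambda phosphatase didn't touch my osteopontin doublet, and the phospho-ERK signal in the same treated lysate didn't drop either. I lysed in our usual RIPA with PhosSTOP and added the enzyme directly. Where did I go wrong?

The PhosSTOP almost certainly inhibited your lambda phosphatase, and any EDTA or SDS in the RIPA would have made things worse. Since phospho-ERK didn't drop, the experiment says nothing yet about osteopontin.

1. Lyse fresh cells on ice in 50 mM HEPES pH 7.5, 100 mM NaCl and 1% NP-40 with EDTA-free protease inhibitors. Omit PhosSTOP, vanadate and fluoride. To rescue existing lysate, pass it through a desalting spin column into phosphatase buffer, although fresh is more reliable.

2. Put 20 to 40 µg of protein in 50 µL of the supplied buffer with 1 mM manganese chloride, which usually comes separately and is easily missed. Add 400 units of enzyme and incubate for 30 to 60 minutes at 30 °C.

3. Incubate a matching tube with PhosSTOP and no enzyme, so endogenous phosphatases can't strip your control.

4. Blot for phospho-ERK, total ERK and osteopontin. If phospho-ERK still survives, replace the enzyme.

Once phospho-ERK disappears, a collapsed doublet points to phosphorylation. If both bands persist, even if they shift together, try sialidase plus O-glycosidase, because osteopontin is O-glycosylated. After that, consider cleavage or splice variants, which you can investigate with antibodies against each end and RT-PCR, respectively.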